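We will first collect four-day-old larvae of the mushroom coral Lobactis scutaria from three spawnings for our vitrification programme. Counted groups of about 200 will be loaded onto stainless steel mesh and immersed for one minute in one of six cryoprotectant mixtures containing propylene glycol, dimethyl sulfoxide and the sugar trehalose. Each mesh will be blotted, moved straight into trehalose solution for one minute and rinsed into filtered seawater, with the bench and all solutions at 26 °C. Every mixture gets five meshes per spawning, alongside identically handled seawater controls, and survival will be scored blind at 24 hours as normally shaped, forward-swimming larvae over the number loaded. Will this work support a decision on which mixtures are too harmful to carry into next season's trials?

The decision is about excluding harmful mixtures, so the absence of a cooling step is appropriate. Larvae must survive loading and unloading whatever happens in liquid nitrogen, and a mixture that kills them during those steps is a poor candidate. Whether the survivors' mixtures actually vitrify is a question for next season.

I wonder whether osmotic injury could be mistaken for chemical toxicity. Propylene glycol and dimethyl sulfoxide enter cells, and an abrupt return to seawater would draw water in after them. Trehalose stays largely outside, however, so the intermediate bath limits swelling while they leave. In larvae this small, a minute allows meaningful exchange. Any remaining osmotic damage is part of the cost of using that mixture in this procedure, and so belongs in the score. Likewise, 26 °C is a normal temperature for this coral and is held constant, so thermal stress should not distort the comparison.

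Blotting and mesh transfers could damage or lose larvae, but the identically handled seawater controls measure that background. Using the number loaded as the denominator is important because dead coral larvae disintegrate quickly and would vanish from a count of those recovered. Waiting 24 hours lets temporarily stunned larvae resume swimming and delayed injury appear, while blind scoring of shape and forward movement avoids crediting badly damaged survivors.

That leaves replication. Larvae on one mesh share their handling, so I count fifteen meshes per mixture across three biological batches. If meshes varied by fifteen percentage points, a five-mesh mean would have a standard error near seven points, and its difference from the control about nine. A severe loss of forty or fifty points would stand out within each spawning, with the other two showing whether it repeats. That is enough resolution for discarding clearly harmful candidates.

Yes, I am confident that this work can support a decision on which mixtures are too harmful to carry forward. Go ahead as planned.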